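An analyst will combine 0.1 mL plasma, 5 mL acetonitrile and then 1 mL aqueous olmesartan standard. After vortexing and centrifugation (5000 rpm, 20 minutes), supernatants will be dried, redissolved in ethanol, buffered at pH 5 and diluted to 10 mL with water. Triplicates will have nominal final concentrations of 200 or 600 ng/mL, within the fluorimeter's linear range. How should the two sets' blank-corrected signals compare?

Let's start with what goes into each tube. Final concentrations of 200 and 600 ng/mL in 10 mL require 2 and 6 µg of olmesartan. Both sets receive the same plasma, acetonitrile and volume of aqueous standard, so we have changed only the amount of drug.

We might worry about the order of addition, because the standard arrives after the proteins have precipitated. The drug never meets intact albumin, so this experiment may overstate recovery from a real patient sample. For our comparison, however, both sets are treated alike. The mixture remains about 82% acetonitrile, enough to keep the proteins precipitated, and a few micrograms of drug should stay dissolved and later redissolve in ethanol. Any constant fractional loss to the pellet or glassware cancels in the ratio. We would need a saturable loss or a solubility limit to distort it, and neither looks likely here.

Next we can ask whether fluorescence stays proportional in the plasma extract. Olmesartan's emission depends on its ionisation, but both sets share the same pH and solvent composition. Residual plasma contributes the same background, which we subtract, and the same fractional quenching, which divides out. The higher concentration is only about 1.3 µM, giving a rough absorbance of a few hundredths at most in a 1 cm cell. Self-absorption would therefore move the ratio by only a few percent, consistent with the stated linear range.

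So we expect the 600 ng/mL set to give about three times the blank-corrected signal of the 200 ng/mL set, within ordinary preparation scatter.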